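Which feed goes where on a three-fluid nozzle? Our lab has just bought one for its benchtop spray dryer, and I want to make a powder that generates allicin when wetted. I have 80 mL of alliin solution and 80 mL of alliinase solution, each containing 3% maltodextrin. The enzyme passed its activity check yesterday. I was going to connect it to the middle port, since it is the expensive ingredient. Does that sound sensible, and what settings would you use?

Connect the alliin to the middle port and the alliinase to the outer liquid port. Your plan is likely to give at least a fifth less allicin.

Maltodextrin and gentle drying already preserve nearly all the enzyme's activity. What you need to prevent is conversion during the second or so that the droplet is wet. The center stays liquid longest, and alliin is small enough to diffuse there, so central enzyme probably consumes it in flight. This explanation is an inference, and the advice rests on limited equipment and formulations, so verify your powder.

Run each pump at 2.5 mL/min, with a 120 °C inlet and an outlet of 50 °C or less. Use alliin at 1–4% of carrier mass and about a tenth as much enzyme.

Measure allicin an hour after dissolving. It should match what you get by drying the ingredients separately and mixing equivalent amounts. If it falls short, add fresh enzyme. Improvement means you lacked active enzyme, and no change means substrate was already gone. Keep the jar sealed and dry, too.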